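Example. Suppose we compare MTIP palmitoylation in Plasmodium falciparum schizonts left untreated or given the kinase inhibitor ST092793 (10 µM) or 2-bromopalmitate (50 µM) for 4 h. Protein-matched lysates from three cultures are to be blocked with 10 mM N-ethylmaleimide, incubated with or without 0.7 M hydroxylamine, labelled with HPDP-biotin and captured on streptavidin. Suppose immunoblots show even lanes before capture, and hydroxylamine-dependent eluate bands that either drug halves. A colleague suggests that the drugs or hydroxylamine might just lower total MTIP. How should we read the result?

Your colleague's suggestion is reasonable in principle, since the drugs could slow schizont development or reduce MTIP abundance, and 0.7 M hydroxylamine can cleave susceptible peptide bonds or contribute to handling losses. To explain your result, though, MTIP would have to fall by about half in the drug-treated samples. Even MTIP lanes taken just before capture, within the blot's linear range, show that it hasn't. Those samples have already been through both the drugs and the hydroxylamine. Besides, general damage from hydroxylamine would weaken the plus-hydroxylamine bands in every group, including the untreated one.

I also considered whether the reagents could distort labelling. Incomplete N-ethylmaleimide blocking would leave cysteines available without hydroxylamine, and nonspecific sticking to streptavidin beads would likewise show in those lanes. Your hydroxylamine dependence argues against both. Leftover N-ethylmaleimide could cap newly exposed thiols, but the usual precipitations remove it, and there is no reason for it to halve only the treated samples. Free drug is removed at the same steps. Although 2-bromopalmitate can alkylate cysteines, free cysteines are deliberately blocked anyway, so that would not create a false loss of thioester signal.

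I would read this as roughly a halving of the S-acylated fraction of MTIP with either drug, with total MTIP unchanged. Report it as eluate signal divided by the matching input, after subtracting the minus-hydroxylamine background. Palmitate is the likely acyl group, although this chemistry doesn't identify it. The ST092793 result is consistent with kinase activity supporting MTIP palmitoylation, without showing that the effect is direct or that the two drugs act by the same route.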